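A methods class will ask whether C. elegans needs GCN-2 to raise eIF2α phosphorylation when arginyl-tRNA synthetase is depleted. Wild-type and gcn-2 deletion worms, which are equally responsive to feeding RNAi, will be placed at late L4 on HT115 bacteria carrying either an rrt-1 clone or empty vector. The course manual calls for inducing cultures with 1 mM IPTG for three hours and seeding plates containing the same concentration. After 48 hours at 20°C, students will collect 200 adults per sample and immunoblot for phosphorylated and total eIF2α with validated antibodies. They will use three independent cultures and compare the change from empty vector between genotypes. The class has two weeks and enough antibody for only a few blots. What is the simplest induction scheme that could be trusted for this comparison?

My starting point is the manual's scheme, so I want to see whether it could give a convincing but wrong difference between genotypes.

Could induction be too weak? HT115 makes double-stranded RNA through an IPTG-inducible T7 polymerase, and 1 mM in the plates maintains induction during feeding. A rise in phosphorylation in wild type will itself show that the treatment worked. Without that rise, the experiment would be visibly inconclusive.

Could it be too strong? Losing a synthetase can arrest larvae, which might leave me comparing different stages. But these worms start at late L4, with larval development nearly finished, and only adults are collected. Diluting the RNAi would risk shrinking the signal, and titrating it would use scarce antibody.

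Might the mutant just receive less knockdown? That would mimic a requirement for GCN-2, but the strains are stated to respond equally to feeding RNAi. Effects of IPTG or the bacteria are shared with the empty-vector controls, while differences in baseline or eIF2α abundance are handled by the total-protein blot and the comparison within each genotype. Another kinase, PEK-1, could respond to severe stress, but a rise persisting in the mutant would be a real answer under these conditions.

I could probably omit the liquid induction, since plates alone often suffice, but saving three hours gains little when there are so few blots.

I would keep the manual's scheme unchanged: 1 mM IPTG for three hours, then 1 mM plates, for both clone and empty vector across the three cultures. I am confident that it suits the comparison, and somewhat less sure of the outcome I expect, which is a rise in wild type that is reduced or absent in the deletion.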